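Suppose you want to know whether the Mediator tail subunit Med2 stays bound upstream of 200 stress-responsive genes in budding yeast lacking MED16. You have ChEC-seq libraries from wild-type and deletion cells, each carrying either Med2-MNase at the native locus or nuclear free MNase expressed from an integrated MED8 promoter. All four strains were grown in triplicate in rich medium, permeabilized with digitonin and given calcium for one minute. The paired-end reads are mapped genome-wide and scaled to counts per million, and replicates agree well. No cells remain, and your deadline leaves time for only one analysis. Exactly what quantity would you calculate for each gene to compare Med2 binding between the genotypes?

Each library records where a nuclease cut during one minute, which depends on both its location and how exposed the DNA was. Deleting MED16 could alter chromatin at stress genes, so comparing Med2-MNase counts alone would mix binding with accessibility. Free MNase could correct for that only if the control enzyme behaved comparably in both backgrounds. Does it? It is made from the MED8 promoter, and I have deleted part of a general transcriptional coactivator, so its abundance may change independently of Med2. Counts per million equalizes totals, but a different extent of digestion can still redistribute reads between open promoters and everything else.

That makes the control a risky denominator, since any rise in its promoter signal would read as lost binding. Whether it rises, and how far, cannot be worked out from the design, and no cells remain for a western blot.

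Each Med2 library does contain its own reference. Gene ends tend to be depleted of nucleosomes, should lack Mediator, and were digested in the same cells as the promoters.

I would therefore divide each gene's Med2 signal in the 500 bases upstream of its start by that in 500 bases centered on its transcription end site, and take the deletion minus wild-type difference in the log2 ratio. Free MNase gets the same score separately, as a negative control that should stay low and similar in both genotypes. I am fairly confident this will reveal substantial loss across the gene set, although it cannot give absolute occupancy.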